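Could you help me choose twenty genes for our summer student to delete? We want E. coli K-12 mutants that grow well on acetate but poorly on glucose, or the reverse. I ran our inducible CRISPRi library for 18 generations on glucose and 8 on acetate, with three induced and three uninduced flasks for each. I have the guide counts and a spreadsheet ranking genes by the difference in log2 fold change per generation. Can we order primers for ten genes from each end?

Put the two screens on a common scale of strain doublings before ordering anything, because that can change which genes reach the ends of your ranking. Division assumes that depletion grows in proportion to generations. Escapers, count floors and knockdown lag can break that assumption. A guide that levels off at −4 in both media would score −0.50 on acetate and −0.22 on glucose, sending your student after a false difference that every replicate supports.

1. Plot glucose against acetate log2 fold changes for all guides and add a smooth curve. A straight line of slope 18/8 justifies your division. Otherwise, continue.
2. Convert to counts per million. Average the uninduced flasks within each medium to get each guide's baseline, b, and discard poorly covered guides.
3. For each induced abundance x, calculate doublings as n = m + log2((x + 0.5)/b), with m equal to 18 or 8.
4. Make one matrix, N, with guides as rows and all six induced flasks as columns. Get n* from limma's normalizeBetweenArrays(N, method="cyclicloess").
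5. Rebuild induced counts as b × 2^(n* − m), rescale to each sample's original total, and round. Keep the uninduced counts as they are.
6. Replot. If the slope is near one, code exposure as induced or uninduced, to avoid correcting twice. If it is near 2.25, use generations of induction, with zero for uninduced flasks.
7. Fit ~ condition * exposure in DESeq2. Test the interaction at adjusted P below 0.05 against an effect threshold, such as lfcThreshold=1, whose units follow your coding.

Choose your twenty from these results, setting aside guides at the count floor in both media. Interactions should center on zero at every depletion level, with few ribosomal hits. The correction has not been benchmarked and can erase real global differences, since it assumes most similarly depleted guides behave alike. Measure growth rates of individual knockdowns before committing to deletions.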